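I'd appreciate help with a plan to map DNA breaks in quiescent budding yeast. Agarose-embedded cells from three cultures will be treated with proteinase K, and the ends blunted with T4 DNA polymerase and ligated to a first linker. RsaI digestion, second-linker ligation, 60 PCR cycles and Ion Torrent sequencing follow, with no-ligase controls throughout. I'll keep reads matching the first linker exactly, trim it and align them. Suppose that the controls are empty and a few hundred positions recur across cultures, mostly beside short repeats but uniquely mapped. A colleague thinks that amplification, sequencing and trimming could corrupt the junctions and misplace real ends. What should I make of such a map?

You can treat it as a credible map of recurrent, ligatable DNA ends in your preparations, mostly lying beside short repeats. The errors your colleague describes are very unlikely to have produced those positions.

The junction is fixed at ligation, before any amplification. Sixty cycles will introduce substitutions, but these rarely change where a read aligns. Ion Torrent mainly miscounts homopolymers, and an error within the linker causes that read to fail your exact-match filter. Trimming an exactly matched sequence then leaves the first genomic base exposed. A miscounted run right at the junction, or polymerase slippage in an adjacent repeat, could shift an apparent end by a base or a repeat unit, but the uniquely aligned sequence still anchors it to the same locus.

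To create a false map, corruption would have to send reads to the same few hundred wrong, unique locations in three independently processed cultures. Sporadic errors and PCR chimeras would scatter instead. Mispriming on genomic DNA could recur, but it needs no ligase and should therefore appear in your controls, which are empty.

Heavy amplification does make read counts a poor measure of break frequency, so rank sites by their recurrence across cultures. Report the coordinates as those of the blunted ends, allowing a little uncertainty where a junction falls within a repeat, and go on to examine which repeat types they adjoin.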